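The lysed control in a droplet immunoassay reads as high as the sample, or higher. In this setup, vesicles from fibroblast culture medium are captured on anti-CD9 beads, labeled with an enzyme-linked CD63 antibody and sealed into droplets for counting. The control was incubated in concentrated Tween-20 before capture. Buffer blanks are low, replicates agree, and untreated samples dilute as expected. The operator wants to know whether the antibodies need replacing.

Keep the antibodies for now, because a working assay can behave this way. Any membrane piece with both CD9 and CD63 can switch on a droplet. Tween-20 probably increases the number of these pieces, and gains of two- to threefold are plausible at high concentrations. Counts collapse only when the two markers seldom share a piece, which calls for extended sonication.

Rebuild the control as follows.

1. Take matched aliquots from a single preparation, and add no detergent.
2. Sonicate one for 20 minutes, cooling it to limit protein damage. A quick pulse may just create more countable pieces.
3. When using a sonicator for the first time, test 0, 5, 10, 20 and 30 minutes.
4. Run equal vesicle inputs and a blank. Convert the counts to average enzymes per bead, then find the surviving share as (treated − blank)/(untreated − blank).
5. Use the first time point at which readings stop falling and lie close to the blank.
6. Where possible, assay CD9 and CD63 individually to exclude epitope damage.

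If the detergent gain is welcome, establish it with a 0 to 15% titration, since more may not help. Start with untreated material in the quantifiable range but under about a fifth of its ceiling. Measure treated material both at that input and diluted another three- to fourfold. Check for chemical effects using blanks and recombinant protein curves containing the same Tween-20, and confirm that the droplets remain stable. Process vesicle calibrators exactly like samples to avoid overstating concentration.

Neither treatment supplies a negative control for a single-protein assay. Tween-20 can even uncover internal proteins and increase their readings.

This guidance draws on sparse CD81/CD63 data from purified plasma vesicles, without direct observation of fragments. Let your own time course and titration decide for each marker pair and sample type, and evaluate stronger detergents such as Triton X-100 separately.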